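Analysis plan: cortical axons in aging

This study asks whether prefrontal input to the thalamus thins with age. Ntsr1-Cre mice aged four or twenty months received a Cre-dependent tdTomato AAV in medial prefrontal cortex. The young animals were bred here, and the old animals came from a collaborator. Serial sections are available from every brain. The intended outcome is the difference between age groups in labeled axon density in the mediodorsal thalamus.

The natural first analysis is to compare thalamic fluorescence between ages. However, a low value could mean that different neurons were labeled. Prefrontal findings with Ntsr1-Cre are mixed across laboratories. GN220 can spare layer 6 and mark a small layer 5a population projecting heavily to nucleus accumbens, whereas a line listed as GN209 marks mostly layer 6 corticothalamic cells and occasional layer 5 cells. Founder line is an untested explanation, so we will verify every brain.

1. We will confirm the founder line of both colonies.
2. We will immunostain tdTomato and count labeled somata.
3. We will assign layers by counterstaining, using FoxP2 for layer 6 and the zone between the calbindin and Ctip2 bands for layer 5a.
4. We will image accumbens and mediodorsal thalamus, divide axon length by imaged volume, and compare the targets as a ratio within each mouse.

Age groups will be compared only if their labeled cells occupy matching layers. Missing thalamic axons in a sparsely labeled brain will not be scored as age-related loss.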